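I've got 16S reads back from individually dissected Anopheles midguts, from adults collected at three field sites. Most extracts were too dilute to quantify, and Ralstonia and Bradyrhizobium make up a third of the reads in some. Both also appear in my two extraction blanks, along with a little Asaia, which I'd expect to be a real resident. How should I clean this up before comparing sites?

I'd remove Ralstonia and Bradyrhizobium, both classic reagent contaminants, and keep Asaia. Its few reads in the blanks may well be spillover from real samples during extraction, PCR or indexing.

- Work with individual sequence variants, removing host, mitochondrial and chloroplast reads first. Check whether the blanks' Asaia matches that in heavily positive neighbouring wells, and treat similarly low counts in guts as uncertain.
- Use decontam's prevalence method, starting at a threshold of 0.5, and review its calls by hand because two blanks give little power. Frequency mode needs concentrations you don't have. Avoid deleting everything found in the blanks.
- Run 16S qPCR on leftover extracts and blanks if you can. Contaminants should rise in proportion as load falls, and guts at blank level should be reported as below detection.
- Drop samples that resemble blanks or retain few reads (1,000 is a reasonable starting cutoff), and report losses by site, since low load may be biological.

Before comparing, check whether site tracks extraction batch or kit lot. If they coincide completely, filtering cannot separate them, and you'd need spare specimens extracted in mixed batches, with several blanks each and a diluted mock community.

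Then use Bray-Curtis PERMANOVA with a dispersion check, accounting for batch, species and feeding status. Trust differences that survive stricter filtering, both with and without Asaia.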